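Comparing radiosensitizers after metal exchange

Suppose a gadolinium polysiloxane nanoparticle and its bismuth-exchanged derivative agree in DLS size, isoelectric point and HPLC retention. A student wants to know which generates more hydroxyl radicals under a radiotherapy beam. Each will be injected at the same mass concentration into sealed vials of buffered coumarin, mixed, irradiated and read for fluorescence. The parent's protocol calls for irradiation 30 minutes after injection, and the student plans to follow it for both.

A borrowed interval is unsafe in tumor-bearing mice, where a modified particle can match its parent in these bench tests yet remain much longer in blood and tumor. There, timing determines how much metal the beam encounters.

These particles are in sealed vials. With no circulation, kidneys or tumor washout, all the metal added is still present at exposure, so the usual protocol applies. Irradiate both sets at 30 minutes with the same dose, and compare their fluorescence as planned.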